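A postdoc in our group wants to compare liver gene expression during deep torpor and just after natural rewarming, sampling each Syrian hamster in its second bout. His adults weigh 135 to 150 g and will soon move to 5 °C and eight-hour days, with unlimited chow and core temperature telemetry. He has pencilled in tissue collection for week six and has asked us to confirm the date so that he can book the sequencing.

He should hold off booking, because freely fed hamsters usually need about three months to begin hibernating. In week six he would probably have no bouts to sample.

Limiting food can advance onset to about day 31. Begin by adjusting individual portions, around 8–10 g daily, so that animals weigh 115–135 g when the steep reduction starts. Those over 140 g often hibernate poorly. After three full weeks of cold and short days, remove caches and feed 10 g for one day, 5 g for one day, then 3 g daily. Less acclimation may give a first bout without further cycles. Schedule each collection from the telemetry, after one spontaneous rewarming has been confirmed.

Underfeeding itself changes liver gene expression, however. Both groups must share the same ration, and the findings will describe food-restricted hibernators. If that confounds his question, he should feed freely and book months later.

Since failed arousals can be fatal, he needs explicit approval, constant water, daily breathing checks and agreed thresholds for rewarming and refeeding.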